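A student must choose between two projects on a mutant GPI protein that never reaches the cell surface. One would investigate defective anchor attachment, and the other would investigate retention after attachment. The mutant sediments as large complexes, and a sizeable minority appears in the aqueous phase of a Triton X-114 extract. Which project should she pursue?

**Does the aqueous signal favor defective attachment?**

It cannot decide the matter, because aggregates may conceal attached lipid.

**What should she do before choosing?**

She should denature unfractionated lysate in 3 M guanidine, dilute to 0.5 M, and separate. That concentration can still block the phospholipase PIPLC, so she must discard the aqueous phase and dilute the detergent phase twelvefold before digesting and separating again.

**What would favor retention?**

Denaturation would move the aqueous material into detergent, and PIPLC would release it. This lightly tested assay is qualitative and needs no-enzyme and known anchored controls.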